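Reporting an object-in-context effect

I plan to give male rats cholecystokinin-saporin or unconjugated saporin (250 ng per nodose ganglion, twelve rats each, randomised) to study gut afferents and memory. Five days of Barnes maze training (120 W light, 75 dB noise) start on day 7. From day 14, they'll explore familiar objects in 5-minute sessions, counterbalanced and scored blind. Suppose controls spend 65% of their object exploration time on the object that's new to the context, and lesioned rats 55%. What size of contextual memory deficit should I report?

The score measures how a rat divides its exploration between familiar objects, one of which is out of its usual context. Chance is 50%, so controls are 15 percentage points above chance and lesioned rats are 5 points above it.

Vagal afferent lesions could alter anxiety, reducing exploration or changing the drive to escape light and noise. That could matter for Barnes maze latencies. Here, however, the score is a proportion, so a general fall in exploration mainly adds noise. To create the difference, anxiety would have to turn rats selectively away from the mismatched object, or reduce exploration so much that they never learned the pairings. Both objects are familiar and counterbalanced, making ordinary neophobia a weak explanation. Similar total exploration during sampling and testing would make poor encoding through avoidance unlikely too.

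Stress carried over from the maze or surgery is another possibility. Both groups undergo the same procedures, though, and object testing starts about three days after maze training ends and two weeks after surgery. A lingering effect would have to be both strong and specific to the lesioned rats, while the controls' clear preference shows that the schedule permits learning.

The deficit to report is 10 percentage points in preference for the context-novel object, 55% against 65%, with its confidence interval. This equals a fall in discrimination index from 0.30 to 0.10 and, if statistically supported, is reasonably read as impaired object-in-context memory. It can also be described as a two-thirds reduction in above-chance preference, although that ratio is imprecise and does not mean that two-thirds of the memory was lost.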